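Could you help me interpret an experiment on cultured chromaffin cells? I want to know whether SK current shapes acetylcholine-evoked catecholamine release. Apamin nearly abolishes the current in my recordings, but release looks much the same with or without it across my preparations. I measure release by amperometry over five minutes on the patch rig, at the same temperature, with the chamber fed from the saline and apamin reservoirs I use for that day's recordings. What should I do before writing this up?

Put a confidence interval on the effect, because its width determines what you can conclude. Integrate the amperometric current over the same window for every cell, average the charge within each treatment and preparation, and calculate one apamin-to-control ratio per preparation. Find the mean and 95% interval of the log ratios, then convert them back. Compare that interval with the smallest change you would consider biologically meaningful.

You can keep your present dose. A null becomes doubtful when a blocker calibrated in saline is moved into culture medium, which can weaken it quickly even without serum. In that case, you would need to measure block using the incubated medium. Your secreting cells receive the very solution that suppresses the current, in the same chamber and at the same temperature, so your recordings already verify block under assay conditions.

If the interval excludes a meaningful change, report that SK current has little influence on total release with this stimulus over five minutes. If it is wide, report that uncertainty and plan more independent preparations.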